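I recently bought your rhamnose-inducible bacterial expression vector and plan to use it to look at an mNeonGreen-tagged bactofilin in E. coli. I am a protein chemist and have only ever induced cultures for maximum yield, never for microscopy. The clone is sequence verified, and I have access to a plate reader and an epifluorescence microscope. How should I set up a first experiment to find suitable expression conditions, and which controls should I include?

Start with a rhamnose titration, aiming for the lowest expression you can image, since excess bactofilin readily forms misleading aggregates.

Dilute an overnight culture 1:100 into glucose-free medium, as glucose represses the promoter. Grow at 30°C to an OD600 of 0.2, then split into 0, 0.001, 0.005, 0.02 and 0.2% L-rhamnose. Follow growth and fluorescence in the plate reader, and image at one, two and four hours on 1% agarose pads with fixed GFP settings.

Include empty vector for autofluorescence, mNeonGreen alone for diffuse signal, and the uninduced fusion for leakiness.

Choose the lowest dose giving clear signal with normal growth and shape. Check many cells, because induction can be uneven. If you see polar blobs that look refractile in phase contrast, shorten induction or move the tag to the other terminus.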